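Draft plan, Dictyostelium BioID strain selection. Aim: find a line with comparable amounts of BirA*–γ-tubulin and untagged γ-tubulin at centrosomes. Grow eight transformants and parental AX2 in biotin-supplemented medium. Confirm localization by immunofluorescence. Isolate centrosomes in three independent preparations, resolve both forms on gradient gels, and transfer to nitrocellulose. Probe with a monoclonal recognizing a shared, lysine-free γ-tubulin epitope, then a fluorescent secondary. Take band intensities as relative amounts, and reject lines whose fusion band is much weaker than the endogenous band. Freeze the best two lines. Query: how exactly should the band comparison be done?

The comparison requires both forms to give about the same signal per molecule. BirA* biotinylates itself and its fusion partner as well as its neighbors, so in supplemented medium the fusion could be heavily modified. That could mask an antibody epitope and make a good line look weak. The modification targets primary amines, chiefly lysines, however, and this monoclonal recognizes a shared epitope containing no lysine. Interference from flanking residues is conceivable but unlikely to be large, and denaturation should remove steric shielding by the tag.

The tag also adds about 35 kDa, which can affect transfer. Proteins of roughly 50 and 90 kDa both transfer well from gradient gels under ordinary conditions, so any bias should be small against a criterion of a much weaker band. Naturally biotinylated carboxylases will not appear, since detection does not use streptavidin. If the tag impairs centrosomal incorporation, the isolated centrosomes will show a real deficit, which is exactly what the screen should detect. Immunofluorescence should expose conspicuous aggregates that might copurify.

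For the comparison, dissolve the centrosomes in reducing SDS sample buffer and run AX2 alongside to identify the endogenous band and any background bands. Load two or three twofold dilutions, wet transfer, and probe both forms on the same uncut membrane. Scan without saturation, subtract local background, and divide the integrated fusion intensity by the endogenous intensity within each lane, using loadings where both scale linearly. No loading control or molecular weight correction is needed, because the ratio is internal and each molecule carries one epitope. Take the geometric mean across the three preparations.

Band intensities very likely reflect relative amounts here. Proceed as drafted, and freeze the two correctly localized lines whose ratios are consistently closest to one.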